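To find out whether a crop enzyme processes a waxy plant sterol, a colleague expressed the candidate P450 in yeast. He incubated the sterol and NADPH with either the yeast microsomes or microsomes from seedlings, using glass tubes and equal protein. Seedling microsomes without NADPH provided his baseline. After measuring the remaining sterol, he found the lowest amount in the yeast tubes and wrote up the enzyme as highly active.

Incubate the same yeast microsomes without NADPH before claiming any activity. A hydrophobic substrate can disappear without being metabolized, and two preparations can differ in that loss by tens of percentage points. Glass tubes and equal protein offer no guarantee against this. Measured against a seedling baseline, a completely inactive yeast preparation could look highly active.

Until that control or product measurements exist, the write-up can state only how much sterol was recovered from the yeast tubes. The fraction metabolized is undetermined, and no working estimate belongs in it. Evidence for this effect comes from limited drug work, so its size for this sterol has to be measured in the repeat.

1. Prepare replicate pairs, with and without NADPH, for both sources. Include tubes without microsomes, and test non-expressing yeast microsomes with NADPH, since yeast has sterol-metabolizing enzymes of its own.
2. Follow the sterol from time zero, checking every sample against the quantity added. Keep plastic to a minimum and use one extraction procedure. Losses may survive a solvent quench.
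3. Work out 100 × (sterol without NADPH − sterol with NADPH) / starting sterol from each source's own pair. Record depletion as unresolved when replicate variation covers the difference.
4. Switch to products as the main evidence if background or variation is comparable to depletion. Calibrate with authentic standards, and screen the starting sterol for those products. Percent conversion equals 100 × summed background-corrected moles of products / starting moles of sterol. Undetected or adsorbed products make this a lower limit.
5. Take early time points, because the two sources may plateau at different times. Compare their rates only over linear product formation.
6. Check that the products roughly balance the depletion, and declare any large remainder as unexplained loss. Report the sterol concentration actually measured as well as the intended one.

A single baseline becomes defensible only after both sources have shown equal recovery without NADPH.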